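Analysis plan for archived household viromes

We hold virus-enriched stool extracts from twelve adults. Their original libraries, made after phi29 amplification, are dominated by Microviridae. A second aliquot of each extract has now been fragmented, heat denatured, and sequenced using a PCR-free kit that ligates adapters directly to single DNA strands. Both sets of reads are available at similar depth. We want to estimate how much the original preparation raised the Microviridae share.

Most analysts would begin by comparing the two Microviridae shares within each donor, and that is the right analysis here.

Such a comparison can mislead when phi29 is replaced with tagged reverse transcription run directly into PCR. That workflow also recovers single-stranded DNA, possibly because reverse transcriptase copies open templates and leftover primer supplies the second tag. Microviridae can remain just as dominant, so agreement settles nothing. Reports differ between laboratories, and users of that workflow should check it against unamplified material.

Our second libraries already come from unamplified material. Denaturation makes both genome types available for ligation, which also avoids the loss of single-stranded DNA in standard unamplified libraries. We will therefore proceed as follows.

1. We will trim adapters and remove low-quality and human reads, applying the same thresholds to both sets.

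2. We will assemble the reads, combine the viral contigs with a gut virus catalog, and remove redundant entries.

3. We will map every library to that reference and summarize counts by family and genome type.

4. For each library, we will divide Microviridae reads by all viral reads. We will then subtract each donor's PCR-free share from their phi29 share. Pairing keeps differences between people out of the estimate.

5. We will plot all twelve pairs and report the median difference and its range.

6. We will repeat the family summary without Microviridae and Caudoviricetes to reveal changes among rarer groups.

A consistently positive difference will be read as inflation by the phi29 workflow relative to direct ligation. Differences near zero will indicate that it added little to the share in these samples. Our conclusions will describe read shares in the enriched extracts, since both preparations began with that material.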